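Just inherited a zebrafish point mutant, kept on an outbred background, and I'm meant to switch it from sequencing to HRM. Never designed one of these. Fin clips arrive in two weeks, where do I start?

Start by designing a small amplicon around the mutation and ordering primers this week.

- Check existing sequencing traces and Ensembl for nearby polymorphisms, which are common in outbred fish, and keep them out of the amplicon and primer sites. Even a 5' mismatch may under-amplify one allele, making heterozygotes resemble homozygotes.
- Use Primer3 to design two or three pairs giving 50 to 90 bp, with melting temperatures near 60°C, and preview the products in uMelt.
- Next week, test sequenced DNA of each genotype plus water, using hot-start HRM mix, 200 to 300 nM primers, 40 cycles and 0.1°C melt steps. Extract controls and clips identically.

Heterozygotes should share one obvious shape. If the homozygotes overlap, add about 20% wild-type DNA before PCR so that mutants form heteroduplexes. Using outside primers, sequence your first 20 or so fish alongside, plus any giving a second heterozygote shape. Change pairs if a primer site varies, and switch to KASP if background variation still spoils the clusters.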